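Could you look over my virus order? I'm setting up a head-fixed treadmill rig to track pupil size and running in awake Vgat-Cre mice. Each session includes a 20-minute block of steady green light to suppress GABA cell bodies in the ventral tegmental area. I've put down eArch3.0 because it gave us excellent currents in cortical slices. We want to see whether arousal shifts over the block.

Order Cre-dependent eNpHR3.0 instead, and start at about 10 mW. In these neurons it can sustain suppression for 30 minutes, whereas eArch3.0 can lose its grip within one, leaving most of your block barely inhibited. Cortical slice currents cannot establish what will last in vivo.

Support is limited and other labs' experience varies, so first record spikes through a full block. Compute 100 × light-on rate / light-off rate at matched running speeds, binning by seconds initially and by minutes after the first minute. Proceed if late suppression is about as deep as early suppression.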